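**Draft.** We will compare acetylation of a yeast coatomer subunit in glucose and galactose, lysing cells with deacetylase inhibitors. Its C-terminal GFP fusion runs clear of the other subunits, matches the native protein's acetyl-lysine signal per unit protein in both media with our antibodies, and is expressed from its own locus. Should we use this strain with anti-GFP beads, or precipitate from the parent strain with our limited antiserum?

**Comments.** Loss of acetyl groups during extraction is the obvious concern, and the inhibitors provide for it.

The first option also lets an altered molecule represent a natural one. Additions can change behaviour, as when a peptide cargo makes an antibody bind immune cells that it should pass over. On the septin Shs1, C-terminal GFP hides most of the acetylation signal, so that protein is best recovered untagged through Cdc11.

For such an error to arise, though, fusion and native protein must differ in the measured property. Yours agree quantitatively, in both conditions, with the antibodies you will use. Take the convenient route and save the antiserum.

1. Grow the fusion strain in each medium.
2. Capture the subunit on anti-GFP beads.
3. Blot for acetyl-lysine and GFP.
4. Compare the ratio of those signals between media.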